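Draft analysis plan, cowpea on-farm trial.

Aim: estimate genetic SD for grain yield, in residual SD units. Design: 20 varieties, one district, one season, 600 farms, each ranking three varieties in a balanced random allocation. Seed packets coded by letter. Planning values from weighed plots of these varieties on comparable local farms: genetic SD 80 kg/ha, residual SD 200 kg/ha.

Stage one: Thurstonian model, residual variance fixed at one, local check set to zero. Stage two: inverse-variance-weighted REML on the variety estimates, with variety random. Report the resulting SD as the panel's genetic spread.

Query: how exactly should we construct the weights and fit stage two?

The planning values imply a genetic SD of 0.4 residual units, or a variance of 0.16. Each variety appears on 90 farms, so sparse comparisons and infinite estimates are unlikely, while randomisation and coded packets limit allocation and reputation effects.

The obvious weights are one over each squared standard error. But setting the check to zero also turns every estimate into a difference from that check, so all nineteen share its sampling error. Diagonal weights would treat that shared error as independent scatter, although it moves the estimates together and is absorbed by the intercept. REML would then subtract too much noise. The check itself would have zero standard error and an undefined weight.

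Is that enough to matter? With 90 rankings in triples, I estimate roughly 0.02 for each variety's own error variance, and about 0.04 for a difference from the check. Subtracting the extra 0.02 from 0.16 gives an SD near 0.37 instead of 0.40. The size is approximate, but I'm confident of the direction, and the bias is avoidable.

I would therefore use a weight matrix. Take the nineteen contrasts and their full sampling covariance matrix V from stage one, with residual variance one per variety performance. Model the contrasts as having mean zero and covariance V plus the genetic variance times (I + J), where I is the identity and J is a matrix of ones. This treats the check as one of the twenty random varieties. Differencing has already removed the overall mean, so maximising this likelihood without an intercept is the REML fit. Hold V fixed, with no estimated residual multiplier, and report the square root of the genetic variance with its profile likelihood interval.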